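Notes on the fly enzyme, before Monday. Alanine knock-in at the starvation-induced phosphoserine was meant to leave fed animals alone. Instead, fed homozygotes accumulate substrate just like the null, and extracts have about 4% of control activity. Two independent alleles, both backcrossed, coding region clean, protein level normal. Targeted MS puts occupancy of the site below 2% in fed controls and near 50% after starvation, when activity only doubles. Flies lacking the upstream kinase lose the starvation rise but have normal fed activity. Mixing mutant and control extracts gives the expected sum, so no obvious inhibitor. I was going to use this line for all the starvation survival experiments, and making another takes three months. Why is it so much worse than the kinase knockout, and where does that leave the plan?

My best explanation is that the alanine substitution itself cripples the enzyme. The kinase knockout removes the phosphate but leaves the hydroxyl, whereas alanine removes both, perhaps disrupting a hydrogen bond needed for catalysis or local folding. Normal protein levels don't exclude that.

The numbers agree. For a phosphorylated fraction below 2% to supply nearly all fed activity, raising it to 50% should increase activity more than twentyfold, and it only doubles. They fit an active unphosphorylated enzyme that phosphate stimulates about threefold. Two clean alleles and the mixing result leave little reason to chase background mutations or inhibitors.

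So you can't use this line to test whether phosphorylation matters for starvation survival. The flies are nearly null before starvation begins, and any phenotype could come from that. Keep them as a loss-of-function control.

On Monday, start testing replacements in S2 cells, with endogenous enzyme knocked down, or as recombinant protein. I'd put glutamine first, because it can't be phosphorylated but stays polar, and may preserve activity where alanine doesn't. It's bulkier than serine and may not fit this site, so compare it with WT, alanine, cysteine, asparagine, glycine and threonine, bearing in mind that threonine may still be phosphorylated. Also try one or two changes to the kinase recognition motif that leave the serine intact. Choose by normal basal activity per amount of protein, with background subtracted, and only then test for loss of phosphorylation and activation by the kinase. Phosphatase treatment of control extracts is a quick extra check, since it should spare fed activity and erase the starvation rise. A few weeks of this is worth it before committing another three months. Inject the best two designs together, and confirm normal fed activity and substrate levels in the new flies.

Meanwhile, you can run survival on the kinase knockout, matched controls, the enzyme null and the double mutant, using about 100 age-matched flies per sex and genotype, 20 per vial on 1% agar. The kinase has other targets, so that will only be supporting evidence. If no replacement behaves, test whether roughly doubling wild-type enzyme during starvation rescues any survival defect in the kinase knockout, and limit the claim accordingly.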